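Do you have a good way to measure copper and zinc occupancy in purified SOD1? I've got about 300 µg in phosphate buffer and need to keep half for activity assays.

I'd use ICP-MS, which measures both metals in one run. Fully loaded SOD1 has one copper and one zinc per 16 kDa subunit, so 25 µg contains about 100 ng of each, plenty for a core facility.

1. Set aside your activity half. Exchange the rest into Chelex-treated buffer using a rinsed 10 kDa spin filter to remove free metal. Dilute phosphate is usually fine, but avoid EDTA. Keep the final filtrate as your blank.
2. Measure protein after the exchange, as this is usually the largest error. For human SOD1, use an extinction coefficient at 280 nm of about 10,800 per molar per cm for the dimer. Absorbance is weak, so keep it near 1 mg/mL.
3. Digest three 25 µg aliquots in about 100 µL of concentrated trace-metal nitric acid each, following the facility's heating protocol, and dilute to 5 mL. Full occupancy gives roughly 20 ppb of each metal.
4. Subtract the blank and divide moles of metal by moles of subunit.

Use metal-free plastic and digest the blank too, because zinc contamination from gloves and glass is common.

If ICP-MS isn't available, a colorimetric PAR assay in guanidine with copper and zinc standards works, though it uses more protein and is less precise. Both methods give average metal content without identifying which sites are filled.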